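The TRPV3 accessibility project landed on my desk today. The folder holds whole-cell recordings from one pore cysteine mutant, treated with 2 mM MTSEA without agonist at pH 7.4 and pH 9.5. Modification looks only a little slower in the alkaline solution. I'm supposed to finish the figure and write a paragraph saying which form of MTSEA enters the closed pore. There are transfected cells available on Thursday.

My first impulse is to say that the charged form dropped tenfold, the rate didn't, and so neutral reagent must contribute. But that assumes τ = 1/(kC). If bound reagent has to wait for the cysteine to emerge, τ ≈ τmin × (1 + K/C) instead, where K gives half the maximal rate. With K around 0.2 mM, the charged form alone would give just twofold slowing. I can't simply invoke compensation by thiolate either, since quicker chemistry barely shortens that wait.

So Thursday goes to 0.1 mM at both pH values, with blank sweeps for rundown, internal cysteine, and readings after washout. I'll measure each solution's pH and split the total using a charged fraction of 1/(1 + 10^(pH − 8.5)).

Then I'll fit τ versus 1/C for each species, letting the intercept float. I want one ascending line with the conditions correctly ranked, since the most dilute point could carry a poor fit. If neither works, I'll examine thiol ionization, hydrolysis and pH-dependent gating. Even a clear intercept would only suggest a conformational step, and my paragraph should say so.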